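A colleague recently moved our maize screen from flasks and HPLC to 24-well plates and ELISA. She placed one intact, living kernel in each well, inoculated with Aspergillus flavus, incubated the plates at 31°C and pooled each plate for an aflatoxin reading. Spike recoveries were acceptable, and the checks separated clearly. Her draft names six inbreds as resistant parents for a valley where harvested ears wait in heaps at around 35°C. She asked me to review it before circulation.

Toxin readings from living kernels reflect the host's resistance at the incubation temperature, whatever vessel or detector is used. A line that stays clean at 31°C can match a susceptible line at 35°C, where the fungus still makes plenty of aflatoxin. Good ELISA recovery cannot address that. How often lines fail this way is unknown, so these six need their own test.

She should incubate matched plates at both temperatures simultaneously, keeping the isolate, duration and kernel moisture equal. Each line needs at least three plates per temperature in each of two runs, alongside both checks and killed kernels.

Checks that converge only in the heat are no reason to reject a run. Toxin rising in living but not killed kernels suggests lost resistance, while low toxin in killed kernels suggests a suppressed fungus.

She should model log toxin by line, temperature and their interaction, then prefer lines with the smallest worst-case mean. Spore counts and a separate embryo-wound test should complete the assessment. Until then, the draft should say "resistant at 31°C."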